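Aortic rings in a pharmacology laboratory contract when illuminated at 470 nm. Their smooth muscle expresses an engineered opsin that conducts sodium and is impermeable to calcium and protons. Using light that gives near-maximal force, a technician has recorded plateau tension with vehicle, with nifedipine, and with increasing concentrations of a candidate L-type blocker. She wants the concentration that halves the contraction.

The calculation depends on how calcium reaches the cytoplasm. With ChR2(H134R), bright light apparently admits calcium through the opsin, concealing L-type block, and proton conduction shifts intracellular pH. Such experiments need dim light chosen from curves with and without a saturating blocker.

This opsin passes neither ion. Light admits sodium, the membrane depolarizes, and native channels provide the calcium, much as they do with high KCl. Her near-maximal stimulus is therefore suitable, and the ordinary normalization applies.

Each reading is resting tension plus evoked tension, so first subtract the baseline. Call the remainder T0 in vehicle and T(c) at drug concentration c. The surviving fraction is T(c)/T0, which gives

inhibition = 1 − T(c)/T0.

If inhibition approaches completion, fit

inhibition = 1/[1 + (IC50/c)^h],

where h is the slope. Setting c equal to IC50 gives one half, so IC50 is the concentration she wants.

She can analyze the existing recordings, with nifedipine as the usual positive control. As in any tension assay, calcium current recordings would confirm that the compound acts on the channel itself.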